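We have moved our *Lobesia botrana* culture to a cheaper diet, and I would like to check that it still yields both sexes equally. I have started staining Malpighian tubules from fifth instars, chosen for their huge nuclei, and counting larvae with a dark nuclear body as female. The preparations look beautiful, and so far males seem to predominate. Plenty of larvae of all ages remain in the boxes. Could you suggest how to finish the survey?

Change how you identify males before blaming the diet. In this moth, the female's W chromosome body is clear in the third instar but tiny or absent in those huge fifth-instar nuclei. Even beautiful blank slides may belong to females.

1. Sex the remaining fifth instars by finding testes or ovaries during dissection, or rear them and sex the pupae. This best answers what the diet yields.
2. For an earlier count, use third instars. Fix tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein and inspect many nuclei. A consistent body means female. Accept blanks as male only if independently sexed females of that instar reliably show it.
3. Reclassify your existing "males" as undetermined, keeping them in the total. With F females and U undetermined among N larvae, that sample's female fraction lies between F/N and (F+U)/N.

The proportion of late females that get missed is not established. You can measure it in your culture by blindly reading slides from fifth instars with confirmed ovaries.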